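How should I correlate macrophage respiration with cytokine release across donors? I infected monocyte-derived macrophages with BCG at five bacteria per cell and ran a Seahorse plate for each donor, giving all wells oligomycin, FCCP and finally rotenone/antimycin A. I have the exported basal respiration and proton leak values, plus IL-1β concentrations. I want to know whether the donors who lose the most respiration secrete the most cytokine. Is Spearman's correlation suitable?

It is, but check your traces first. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can push oxygen consumption above baseline. Your export subtracts that reading as background, understating basal respiration and leak, sometimes below zero. Your donor ranking could reflect this error even with positive values.

Rerun each donor and condition with additional matched wells receiving vehicle instead of FCCP. Average their minimum rates after rotenone/antimycin A. Subtract that average from the last baseline for basal respiration, and from the oligomycin minimum for leak. Then correlate. Evidence is limited, so compare final rates with and without FCCP.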